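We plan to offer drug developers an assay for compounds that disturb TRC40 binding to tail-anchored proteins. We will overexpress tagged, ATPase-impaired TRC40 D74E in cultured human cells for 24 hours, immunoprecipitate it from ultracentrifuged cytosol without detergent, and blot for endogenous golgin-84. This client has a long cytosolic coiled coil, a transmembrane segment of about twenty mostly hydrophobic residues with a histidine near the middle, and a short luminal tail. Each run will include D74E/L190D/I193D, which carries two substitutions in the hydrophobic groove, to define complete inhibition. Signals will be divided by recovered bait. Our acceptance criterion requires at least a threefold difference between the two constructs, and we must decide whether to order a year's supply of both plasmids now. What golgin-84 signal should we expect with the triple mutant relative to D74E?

The obvious expectation is a near-background signal. D74E traps clients by impairing ATP hydrolysis, and two aspartates in the groove should disfavor binding of a hydrophobic helix. However, a threefold difference requires the triple mutant to retain no more than a third of the signal from this particular client.

Several possible artifacts are already addressed. Dividing by recovered bait corrects for unequal bait recovery, ultracentrifugation removes most membrane-embedded golgin-84, and omitting detergent preserves hydrophobic interactions.

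The harder question is whether two substitutions abolish binding. The groove is large, flexible and formed across a dimer, so much of its hydrophobic surface remains. Overexpression for 24 hours, with release impaired, could allow even a weakened trap to capture much of a scarce endogenous client. Mixed dimers with endogenous TRC40 might also contribute.

Golgin-84 adds its own uncertainties. Its central histidine could hydrogen-bond with an introduced aspartate, making the altered groove more tolerable than it would be for a uniformly hydrophobic segment. Its long coiled coil could also support association outside the groove, directly or through a partner, and detergent-free handling would preserve that. Neither mechanism is established here, but nothing stated excludes them. The triple mutant therefore cannot be assumed to represent complete inhibition.

On balance, the expectation is substantial retained golgin-84, possibly close to the D74E level, and failure of the threefold criterion. Confidence is only moderate, because these features cannot determine the ratio.

The year's order should wait for a small pilot comparing both constructs in three independent transfections. That pilot should also blot for a second client, such as syntaxin 5, to distinguish a golgin-84 exception from a generally inadequate negative control.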